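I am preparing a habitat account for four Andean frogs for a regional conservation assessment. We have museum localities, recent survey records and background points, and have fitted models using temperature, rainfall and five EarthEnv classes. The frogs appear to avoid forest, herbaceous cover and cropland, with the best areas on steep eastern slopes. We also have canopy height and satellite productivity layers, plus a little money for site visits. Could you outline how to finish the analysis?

Your priority is to find out whether the models are tracking places that are hard to classify. EarthEnv combines several maps, so its values reflect both cover and agreement. On steep, cloudy slopes, conflicting labels can spread the score thinly and make a frog appear to shun every habitat.

1. Make a table of frogs against important classes, marking each response as rising or falling. Be suspicious if unlike classes fall and none rises.

2. Return to the full set of layers, beyond the five you fitted. Remove open water and calculate certainty for each pixel as C = max(p1, ..., pK), the greatest remaining class score.

3. Display C beside each suitability map, looking closely at the eastern slopes. Extract it at frog localities and background points and compare the distributions, since no threshold has been established. This comparison matters most for what you can write.

4. If good sites have low C, remove the avoidance statements and do not substitute a preference for edges. You could write, "Predicted suitability was concentrated in areas of uncertain land cover, which may be mixed, mislabelled or poorly described by the available classes." Any frog found at high C that responds positively to a sensible class is less of a worry.

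5. Spend the visit money on occupied sites with low C, recording the actual vegetation. Independent, high-resolution images can extend this. A heterogeneity index from EarthEnv cannot, because disagreement inflates it.

6. Run the models again with climate only, then with canopy height and productivity in place of land cover. Compare suitable area and spatial overlap along with AUC, because similar AUC values can hide different maps. These replacements are unproven, and productivity may partly duplicate climate.

The evidence for this bias rests on map comparisons without ground validation, so its size is unknown. Your visits may yet show that the frogs do use edges.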